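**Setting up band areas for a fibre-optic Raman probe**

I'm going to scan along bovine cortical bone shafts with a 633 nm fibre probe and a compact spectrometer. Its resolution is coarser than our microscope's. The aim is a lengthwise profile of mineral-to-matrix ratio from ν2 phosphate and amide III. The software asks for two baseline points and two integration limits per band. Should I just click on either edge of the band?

No, set the baseline points and integration limits separately. The lower edge of ν2 in this bone includes a shoulder from the organic matrix, centred around 393 cm⁻¹. It comes from the sample, so your probe collects it even if the spectrometer blurs it. Click below it and you count matrix as mineral, lifting your profile. Put a baseline point on it and you can lose real phosphate.

Choose baseline points in clear background on both sides, never within 380–410 cm⁻¹, and enter 410 and 460 cm⁻¹ as your integration limits. Around 15% of that window is underlying organic signal in bovine cortex, so mention this in your report, but don't rescale your values by it.

If you can export the data, another option is to fit 375–500 cm⁻¹ with four phosphate Gaussians plus a shoulder Gaussian near 392 cm⁻¹, keeping only the phosphate areas. There's no side-by-side evidence to pick a winner. That model describes averaged, high-resolution data, so start with an average and check its stability on your scans. Until it passes, use the fixed window at every position.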